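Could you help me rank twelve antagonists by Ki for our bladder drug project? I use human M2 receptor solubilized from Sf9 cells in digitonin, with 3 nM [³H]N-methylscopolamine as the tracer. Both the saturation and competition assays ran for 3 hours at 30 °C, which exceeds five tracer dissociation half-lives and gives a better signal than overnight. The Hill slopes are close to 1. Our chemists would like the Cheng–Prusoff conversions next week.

Plan to repeat both assays at about 15 hours before converting anything. In your preparation, tracer binding overshoots at roughly 20 minutes and then sinks to a level that stays constant between 9 and 21 hours. The likely explanation is a slow shift toward lower affinity, which neither your half-life calculation nor your Hill slopes exclude. Your stronger 3-hour signal therefore precedes equilibrium, making both Kd and IC50 suspect.

1. Follow specific binding at 1, 10, and 100 nM tracer, frequently during the first hour and then at 3, 6, 9, 15, and 21 hours.
2. Confirm that every curve levels off above zero. A fall that continues would suggest inactivation.
3. Measure saturation separately within that plateau, and check that the time-course endpoints agree. Expect a Kd near 10 nM.
4. Repeat the competition curves at that time, checking that the IC50 values hold at a later one.
5. For simple competitive inhibitors, calculate Ki = IC50/(1 + [L]/Kd), using free tracer as [L] and the new Kd, and then rank them.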